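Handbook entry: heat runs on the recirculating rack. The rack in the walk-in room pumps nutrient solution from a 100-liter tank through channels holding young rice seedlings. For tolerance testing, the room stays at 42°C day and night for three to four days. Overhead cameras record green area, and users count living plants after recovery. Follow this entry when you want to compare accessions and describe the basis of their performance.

1. Book runs at both moderate and near-saturated humidity for every accession. Flowing solution cannot prevent lethal shoot drying when transpiration exceeds uptake, so a single setting mixes water retention with other defenses. Expect humid runs to spare more plants despite weaker evaporative cooling.

2. Log air temperature and humidity at canopy height. At 42°C, the vapor pressure deficit is about 8.2 × (1 − RH/100) kPa, which tells you how drying the run was.

3. Pilot the duration, since complete death or survival conceals differences. Then use about 50 seedlings per group in three independent experiments, allowing ten recovery days.

4. Follow leaf relative water content for at least 36 hours, because green area does not measure hydration. Use 100 × (fresh − dry)/(turgid − dry), soaking leaves overnight for turgid weight.

5. Compare accession gaps between humidities. A gap that closes in humid air implicates water loss, while one that stays suggests other protection.

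6. Record leaf and tank temperatures, since this reasoning has been tested in little material. Extra deaths among drier but no hotter plants support it.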